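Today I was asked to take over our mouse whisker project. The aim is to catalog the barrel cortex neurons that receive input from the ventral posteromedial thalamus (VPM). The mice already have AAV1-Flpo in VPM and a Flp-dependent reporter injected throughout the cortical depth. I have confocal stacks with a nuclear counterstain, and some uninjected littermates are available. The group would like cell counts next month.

Cortex projects heavily back to VPM, so some cells could have acquired AAV1 through their own axons. The size of that projection won't tell me how many. I need a feature that separates the routes, and layers should serve: VPM terminals are densest in layer 4, while the returning neurons lie mainly in layer 6.

I'll inject FluoroGold at the same VPM site in some littermates and label VPM axons anterogradely in others. Using equal areas within the reporter's spread, I'll calculate layer 4/(layer 4 + layer 6) per mouse for viral cells, then for tracer cells and boutons in matching regions. A viral fraction near FluoroGold's suggests retrograde labeling, while a strong shift toward the boutons supports transsynaptic spread.

My rough contamination ceiling for counted cells is (1 − viral fraction)/(1 − tracer fraction). It assumes that retrograde AAV1 samples neurons like FluoroGold and that the reporter works equally in both layers, so I'll also test a constitutive reporter with the same capsid.

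Findings vary among labs and pathways, which is why VPM needs its own check. Until we record, these remain putative recipients.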